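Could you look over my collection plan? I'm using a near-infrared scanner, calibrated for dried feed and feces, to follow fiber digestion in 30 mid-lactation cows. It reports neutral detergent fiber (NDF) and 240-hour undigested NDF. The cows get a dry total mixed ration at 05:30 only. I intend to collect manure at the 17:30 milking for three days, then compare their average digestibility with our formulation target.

Move collection to 13:30, or keep 17:30 and average it with a sample at the next 05:30 feeding. Fecal undigested NDF, your marker, tends to be lowest 0–4 hours after feeding and near its peak at 12 hours, so your plan would probably overstate digestibility with any instrument. An 8-hour sample or a 12- and 24-hour pair should better represent the day.

Using dry matter concentrations, calculate 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]. Evidence is limited, so check several cows against round-the-clock composites.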